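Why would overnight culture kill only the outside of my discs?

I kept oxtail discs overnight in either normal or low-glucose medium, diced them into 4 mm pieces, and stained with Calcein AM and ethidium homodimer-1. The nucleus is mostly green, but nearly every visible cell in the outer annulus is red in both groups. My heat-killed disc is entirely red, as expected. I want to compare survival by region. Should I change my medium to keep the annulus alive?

**Best answer:** Your annulus may be alive already. Calcein AM can fail to label its living cells, probably through poor penetration, while ethidium still finds the dead minority. Tissue that is about 90% viable then scores a few percent, even when diced. Your killed disc would look red either way.

Repeat with a freshly dissected disc alongside, keeping nucleus, inner annulus and outer annulus separate. Before staining, give all pieces 1 hour at 37°C in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM.

Move them into 1 mL serum-free DMEM containing 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for another hour at 37°C, protected from light. After two washes, mount in PBS and take confocal images straight away, with settings fixed on both controls. Count three or more fields per piece away from cut damage, using 100 × green/(green + red).

Compare your media only once every fresh region exceeds roughly 85% and killed tissue is near zero. Evidence that digestion preserves dead cells is limited, so compare red counts in digested and undigested killed pieces.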